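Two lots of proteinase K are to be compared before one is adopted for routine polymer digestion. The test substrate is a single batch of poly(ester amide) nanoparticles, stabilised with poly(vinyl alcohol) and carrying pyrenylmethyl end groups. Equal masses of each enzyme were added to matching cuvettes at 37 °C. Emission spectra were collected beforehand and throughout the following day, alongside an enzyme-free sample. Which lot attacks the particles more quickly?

Define R = I(387 nm)/I(376 nm), with excitation at 339 nm. Intensities from different label populations add, so

R = Σ wᵢRᵢ,

where Rᵢ is a population's own ratio and wᵢ is its share of the 376 nm emission.

Initially, every label belongs to an intact particle. That population reads about 0.61, a water-like value, so the familiar argument that escape into water must lower R does not apply. Cleavage creates populations with higher ratios. Since the weights sum to one,

ΔR = R(t) − R(0) = Σ wᵢ[Rᵢ − R(0)],

which becomes positive, carrying R towards 0.67–0.69.

If fragments then enter a lower-ratio state, ΔR shrinks while cleavage continues. Aggregation is a possible but unproven cause. One value can thus occur twice, so neither a fixed-time reading nor a conversion to percent degraded is reliable.

A more active enzyme should reach the turning point sooner. Plot ΔR for each lot, verify that the enzyme-free sample stays flat, and choose the lot that peaks first. Check that ranking with parallel light-scattering count rates, expecting appreciable scattering to remain at the peak.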